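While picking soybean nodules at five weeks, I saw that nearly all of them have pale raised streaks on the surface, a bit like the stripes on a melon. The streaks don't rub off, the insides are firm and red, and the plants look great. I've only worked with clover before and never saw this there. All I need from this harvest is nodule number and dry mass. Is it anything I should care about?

No, those streaks are normal. They are lenticels, strips of loosely packed cells that let gases move in and out of the nodule. They are typical of round, determinate nodules like soybean's, and clover nodules don't have them. Firm red interiors and healthy plants are just what you want at five weeks.

Count and weigh them all as usual. Rinse off any grit, since it can noticeably inflate such small weights, and count before drying. Then dry at 60 to 70°C to constant weight, usually two to three days, and let them cool over desiccant before weighing.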